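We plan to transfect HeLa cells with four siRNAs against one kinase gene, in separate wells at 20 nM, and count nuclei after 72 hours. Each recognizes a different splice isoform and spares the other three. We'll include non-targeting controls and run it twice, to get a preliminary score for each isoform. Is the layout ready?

Four wells for one gene resembles a design that can often be shrunk. Reagents with a common target can be mixed, probably diluting their side effects while maintaining the intended one. That would explain why siRNA pools can rank genes as reproducibly as averaged singles, although results vary between labs and you'd need to check before screening that way.

But this requires all four to attack the same transcript, and yours have none in common. Mixing them would lower the dose against each isoform and conceal which one mattered.

Go ahead with one siRNA per well at 20 nM, in two independent runs, scoring each against your non-targeting controls.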